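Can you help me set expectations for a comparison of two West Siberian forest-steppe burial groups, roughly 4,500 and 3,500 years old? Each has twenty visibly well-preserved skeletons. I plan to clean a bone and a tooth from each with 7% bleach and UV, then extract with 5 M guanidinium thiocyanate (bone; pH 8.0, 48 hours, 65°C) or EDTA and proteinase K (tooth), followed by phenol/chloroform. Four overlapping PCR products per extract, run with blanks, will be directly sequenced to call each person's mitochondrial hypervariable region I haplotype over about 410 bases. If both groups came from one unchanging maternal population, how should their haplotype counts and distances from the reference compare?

I'll start with how much real change a thousand years allows. At roughly one substitution in this region per 15,000 to 20,000 years, a maternal lineage gains only about 0.05 to 0.07 changes. That is tiny beside the several differences that usually separate a person from the reference, which is itself just one modern lineage.

Could damage make the older group look more varied? Deaminated cytosines read as C-to-T or G-to-A changes, and polymerase errors add others, potentially inflating both haplotype counts and distances. But direct sequencing reads the consensus of the amplified molecules, so scattered errors mostly disappear. An error can dominate when a reaction starts from very few templates, yet it would rarely recur in both bone and tooth, and the overlaps provide further checks. To shift the comparison appreciably, false calls would have to survive in several people, preferentially in one group. That seems unlikely, particularly as burial conditions often matter more than this age gap.

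I also wonder about two days at 65°C. At pH 8, that should add only modest depurination and deamination over short amplicons, and the differently extracted tooth provides a check on any resulting miscalls.

Modern contamination could replace genuine sequences, since good appearance doesn't guarantee good DNA. However, it would have to survive bleach and UV or evade the blanks, then give a consistent haplotype across both tissues and four fragments. I wouldn't expect that often enough to reshape a group.

So I expect similar haplotype counts and similar distances from the reference, with no systematic excess in the older group. I'd reamplify any bone and tooth disagreements and compare counts at equal numbers of successfully typed people. As a rough guide, sampling alone could separate the groups by a few haplotypes and up to about one substitution in mean distance. Common haplotypes should tend to be shared, while many rare ones will appear in only one group.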